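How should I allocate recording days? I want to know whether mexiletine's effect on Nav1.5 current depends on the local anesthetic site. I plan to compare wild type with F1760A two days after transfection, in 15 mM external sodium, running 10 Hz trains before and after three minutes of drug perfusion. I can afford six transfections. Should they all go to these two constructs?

Best answer: Voltage escape is the usual concern with Nav1.5, but your low sodium addresses that.

What made me pause was one residue standing in for a whole site. That can mislead when the residue was identified through one drug effect and is used to test another. After a day in mexiletine, for instance, current still rises in F1760A but not in Y1767A, probably because binding differs during trafficking.

Your cells see the drug for three minutes, however. You are measuring acute block, for which F1760 is the main determinant and the first choice. Spend all six transfections on wild type and F1760A, record both on each day, and compare fractional block with cells nested within transfections.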